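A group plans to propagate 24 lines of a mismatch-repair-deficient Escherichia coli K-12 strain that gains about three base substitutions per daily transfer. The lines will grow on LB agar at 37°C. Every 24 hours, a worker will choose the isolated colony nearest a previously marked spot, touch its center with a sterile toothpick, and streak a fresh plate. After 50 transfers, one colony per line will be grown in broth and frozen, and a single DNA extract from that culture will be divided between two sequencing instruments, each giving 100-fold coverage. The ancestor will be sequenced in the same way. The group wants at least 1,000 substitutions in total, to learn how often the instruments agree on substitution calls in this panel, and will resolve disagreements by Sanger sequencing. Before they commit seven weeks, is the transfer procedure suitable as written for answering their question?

Twenty-four lines, each gaining about three substitutions at each of 50 transfers, should yield roughly 3,600 substitutions. Counting noise on that total is only about 60, so a shortfall would require a systematic loss of more than 70 percent. Even half the stated rate would supply 1,800.

Could the picking cause a loss that large? A cell with a lethal mutation never forms a colony, and a severely impaired one may not be visible at 24 hours. Most substitutions in E. coli have little effect on growth on rich medium, however, and choosing the colony nearest a mark prevents the worker from favoring large ones. The modest deficit of harmful mutations would matter in a study of fitness effects. Here the mutations serve only as sites for two instruments to read, and the difficulty of reading a site depends on sequence context and mapping, with little relation to its effect on growth.

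Touching the center of a colony collects a mixture of cells, some carrying new mutations, but the next streak separates them again. Each isolated colony ordinarily descends from one cell, whose substitutions become fixed in the line. Mutations arising in the final colony or broth will mostly be too rare to call. An occasional early one could sit near a calling threshold and be hard to settle by Sanger sequencing, but such cases should be few beside about 150 fixed substitutions per line. Because both instruments receive the same extract, differences between cultures cannot masquerade as disagreement.

At 100-fold coverage, fixed substitutions should be well sampled, and sequencing the ancestor identifies those present from the start. Both instruments could miss the same substitution in a repeat, which checking disagreements would never reveal. That would limit a claim about completeness, but the group is asking only how often the calls agree in this panel.

The transfer procedure is suitable and very likely to exceed the target comfortably. The seven weeks can be committed as planned.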